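When does a series of observations stop describing one thing? DNA from old dental plaque can be assigned to a familiar gum bacterium when it really belongs to a relative missing from the database. Because the relative features more in ancient samples, differences between the two species resemble evolution within one.

A surgical opening in a young minipig's skull is similarly unfaithful. As the bone grows and the brain tilts relative to it, labelled sites near the outer rim pass out of sight. The experimenter may conclude that the label has failed.

In each case, what is observable has changed between the times compared.

**Worked case**

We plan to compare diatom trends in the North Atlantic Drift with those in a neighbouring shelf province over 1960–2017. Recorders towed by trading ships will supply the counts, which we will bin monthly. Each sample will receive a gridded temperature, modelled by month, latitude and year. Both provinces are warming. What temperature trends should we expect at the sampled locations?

No fixed frame holds this sample together, and trends bend toward whatever becomes better represented. The routes act as the skull opening, and waters of different temperature as the pooled species. Which provinces suffer cannot be deduced from the analogy. It is a known property of these records that shelf locations follow their provinces, whereas Drift locations cool, probably because routes move toward colder water. We might therefore infer that shelf and ocean diatoms respond differently to warming, when only one set of samples warmed.

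Expect a rising shelf slope and a flat or negative Drift slope, since open-ocean bias can exceed the regional 0.01–0.02°C per year despite latitude and month adjustment. In each province, fit the identical temperature model to the sampled cells and months, weighted like the diatom counts, and to the full grid from the same product. Compare year slopes and intervals. Wherever they disagree, restrict the diatom trend to the sampled locations, and do not attribute it to regional warming without further evidence.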